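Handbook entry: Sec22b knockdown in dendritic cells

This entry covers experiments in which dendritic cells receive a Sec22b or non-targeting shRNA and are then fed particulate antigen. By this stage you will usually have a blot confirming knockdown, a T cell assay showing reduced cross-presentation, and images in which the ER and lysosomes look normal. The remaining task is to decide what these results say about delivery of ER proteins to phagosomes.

Such results can arise from reduced ER delivery, but the hairpin can also nearly erase storage endosomes carrying insulin-regulated aminopeptidase (IRAP) and syntaxin 6. ER and lysosome stains miss this, and IRAP loss alone speeds phagosome maturation and weakens cross-presentation.

1. Co-stain Sec22b with IRAP and syntaxin 6, because losing both implicates the whole compartment. Include TAP1 as a stable control.
2. Collect unsaturated confocal stacks of at least ten planes at fixed settings, so intensities are comparable.
3. Plot each marker against residual Sec22b per cell. This is the key step, because uneven knockdown supplies a dose series. Strong positive correlations point to depletion.
4. Compare syntaxin 6 intensity outside and inside the Golgi, since its Golgi pool can mask endosomal loss.
5. If the endosomes are depleted, assay phagosome maturation and phagosomal calnexin separately, since either route could reduce presentation.
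6. Rescue with shRNA-resistant Sec22b. Evidence for the endosome loss rests on one hairpin with reported off-target effects, and its contribution to the presentation defect is unproven.

If both markers are normal, this explanation is unlikely.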